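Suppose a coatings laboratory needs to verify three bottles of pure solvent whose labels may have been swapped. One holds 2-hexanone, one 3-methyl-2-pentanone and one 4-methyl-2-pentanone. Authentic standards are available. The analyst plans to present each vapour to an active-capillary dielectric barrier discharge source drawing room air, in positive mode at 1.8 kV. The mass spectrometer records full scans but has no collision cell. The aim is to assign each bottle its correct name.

**1. Will the planned spectra identify the bottles?**

No. Room air typically holds enough water for soft ionisation, so all three isomers give mainly MH⁺ at m/z 101. Telling them apart would then require collision-induced dissociation.

**2. What should the analyst change?**

Deliver each vapour in nitrogen through a closed line, with synthetic air carrier containing under 5 ppmv water. The ketones then give mostly fragments, in three distinct patterns, probably because N₂H⁺ protonates them so energetically. The price is losing the molecular ion and total signal, with the blank's ion current falling more than tenfold. Once the signal settles, scan a blank and each standard from m/z 10. With 2-hexanone, look for m/z 45 and 55. If m/z 101 persists, check for residual water.

**3. How should the names be assigned?**

Patterns may differ between instruments, and whether they can resolve blends is an open question. These solvents are pure, so run each bottle separately in dry carrier and match it to your own standard spectra, recorded with identical settings.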